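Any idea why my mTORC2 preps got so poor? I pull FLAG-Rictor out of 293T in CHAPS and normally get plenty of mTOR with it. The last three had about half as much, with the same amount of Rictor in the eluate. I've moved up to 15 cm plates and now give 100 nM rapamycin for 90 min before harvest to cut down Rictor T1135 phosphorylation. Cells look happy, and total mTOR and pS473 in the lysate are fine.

My best bet is the rapamycin. Rapalogs can reduce mTOR-Rictor recovery within a couple of hours, though how much in 293T and CHAPS needs checking. FKBP12-rapamycin binds free mTOR and blocks its assembly with Rictor, and may also loosen existing complexes. Overexpressed Rictor may be more vulnerable, and carried-over drug can keep acting in the lysate. Normal pS473 doesn't clear it, because that reflects signalling in the cell, while your yield depends on what survives purification.

The other candidate is the scale-up, since more cells per volume of CHAPS can change extraction, and bigger preps take longer. Use about 2.5 times your 10 cm buffer volume, keep to 0.3% CHAPS and 120 to 150 mM NaCl, and check that you scaled any cotransfected mTOR, Sin1 and mLST8 plasmids too. Excess Rictor can fill the resin without bringing mTOR along.

Run 15 cm plates with and without rapamycin beside an untreated plate of the old size, all from one transfection mix, and compare mTOR per Rictor in the eluates. If only the treated prep is poor, drop the drug. If both large plates are poor, fix the scaling.

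To keep T1135 phosphorylation down, try an hour of amino acid withdrawal or the S6K1 inhibitor PF-4708671 at 10 µM, checking with a phospho-T1135 blot. For routine preps, Rictor T1135A is cleanest and still assembles into mTORC2.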